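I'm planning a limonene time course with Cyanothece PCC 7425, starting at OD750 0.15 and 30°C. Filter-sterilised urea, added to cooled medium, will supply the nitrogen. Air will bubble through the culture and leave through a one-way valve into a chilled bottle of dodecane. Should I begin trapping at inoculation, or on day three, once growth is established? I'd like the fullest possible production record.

Best answer: People usually worry about urea decomposing in the autoclave, but yours never goes through it.

A subtler issue is pairing a solvent with a different diet, since an otherwise minor burden can become serious alongside another. Similarly, a mutant protein can seem stable in plain buffer yet prove fragile when heated among crowding polymers. With your strain, a dodecane overlay is tolerated on nitrate but inhibits dilute urea cultures, so it is normally withheld from them for about 72 hours.

That requires the cells to be exposed to dodecane, however. Yours sits in a separate bottle, downstream of a one-way valve, so waiting would protect nothing and would let any early limonene escape. Connect the trap at inoculation, keep the airflow steady, and sample it regularly, counting the product removed in each sample towards your total.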